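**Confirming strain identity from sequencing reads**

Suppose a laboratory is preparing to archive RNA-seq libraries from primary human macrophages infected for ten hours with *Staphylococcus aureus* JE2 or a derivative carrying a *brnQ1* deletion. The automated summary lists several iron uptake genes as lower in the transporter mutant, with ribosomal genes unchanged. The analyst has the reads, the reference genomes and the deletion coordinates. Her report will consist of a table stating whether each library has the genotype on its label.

This task calls for an ordinary inspection of read coverage. Low expression in an uptake mutant becomes a trap when it is taken as evidence that the nutrient controls a regulon, because the mutant may be broadly unable to induce genes in the host. The analyst's table makes no statement about regulation. It rests on which sequences are present, and the existing reads are the right material for it.

1. Trim adapters and align each library to a combined human and bacterial reference. Keep reads that map uniquely to the bacterium, so that host sequences do not contribute to the call.

2. Count reads lying wholly inside the deleted interval. Use the exact coordinates, since any retained ends of the gene may still be transcribed. Wild-type libraries should cover the interval, and mutant libraries should have essentially no reads there.

3. Examine coverage on either side of the interval, together with total bacterial depth. An empty interval is informative when the library is deep enough that an intact gene would have been seen.

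4. Align the reads to the expected deletion allele. Reads that cross the new junction provide positive evidence for the mutant, whereas reads crossing the original boundaries support wild type.

5. View the locus in a genome browser and assign each library. Call it wild type if the interval is covered and the deletion junction is absent. Call it mutant if the interval is empty despite adequate depth, noting any junction reads. Mark substantial support for both alleles as a possible mixture, and insufficient coverage as unresolved.

The iron transcripts play no part in these assignments. Enter the label, supporting counts and genotype for each sample in the table, flag any mismatches, and archive the libraries whose identities agree.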